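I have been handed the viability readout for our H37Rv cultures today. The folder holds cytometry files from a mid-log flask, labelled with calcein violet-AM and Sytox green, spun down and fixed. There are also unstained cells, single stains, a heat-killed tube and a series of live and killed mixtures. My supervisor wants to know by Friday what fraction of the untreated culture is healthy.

The obvious first move is to drop quadrants on the unstained file and accept whatever comes out. If that were two-thirds live, I could easily blame the lipid-rich wall or dye leaking in fixative. But calcein gets into these bacteria well, and both stains hold through formaldehyde. A mid-log flask ought to be around 90–95% calcein-only, with 0–5% Sytox-only.

The weak point is that unstained cells cannot show me how much Sytox background a live cell carries. I will use them only for the calcein threshold and a double-negative gate holding over 95% of their events. Then I will open the dual-stained, untreated file and take the live polygon around the full cluster. The stained, heat-killed cells get the dead polygon, and the upper region left over is double-positive.

Next I will check the single stains for spillover and see whether the mixtures match their labels. I need that check, since the benchmark comes from just one laboratory. If a real double-positive population remains, I will ask when the flask was inoculated.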